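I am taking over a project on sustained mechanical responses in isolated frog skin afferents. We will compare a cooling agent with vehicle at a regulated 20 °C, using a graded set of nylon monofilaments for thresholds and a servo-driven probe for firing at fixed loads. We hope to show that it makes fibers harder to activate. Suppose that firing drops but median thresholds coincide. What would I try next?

Temperature drift is an obvious suspect in frog tissue, but the bath is regulated.

I notice, though, that the disappointing number would come from a ladder with widely spaced rungs. Such a measurement tells me only which two rungs a value lies between. Two groups can differ considerably and still occupy the same space.

My rungs are the monofilaments. If they are about twofold apart, a 50% rise would leave many fibers' scores unchanged, and variation in my hand would blur the rest. I could end up saying that the agent acts only above threshold when it does exactly what we hoped.

Coinciding medians wouldn't establish that, so before raising the dose I would change the measurement. I'd program a continuous ramp under force feedback and read the force at the first spike. I can borrow 0 to 100 mN over 10 seconds as a pilot setting, adjust it for frog skin, and then lock the rate and tip. That filaments miss a shift here is only a suspicion, so I'd run both methods on each fiber and analyze them separately. A concealed rise should appear in the ramp values, and I'll call threshold spared only if their confidence interval excludes a meaningful increase.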